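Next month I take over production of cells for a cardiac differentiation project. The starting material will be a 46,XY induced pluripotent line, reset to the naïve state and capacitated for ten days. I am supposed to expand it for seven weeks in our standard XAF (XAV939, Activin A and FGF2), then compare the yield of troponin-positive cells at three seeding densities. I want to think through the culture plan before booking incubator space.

The one thing that gives me pause is the long stretch in XAF. With reset and capacitated female cells, that could cost me the inactive X marks. Chemically reset H9-EOS cultures lose them sooner in XAF than in E8, and have no bulk XIST left after about seven weeks in it. If I needed to preserve an inactive X, I would choose E8, finish early and follow XIST and H3K27me3 together.

But this line is 46,XY. Its only X is active, so there is no inactive X to lose and no reason on that account to replace our medium. I would not expect an XIST cloud or the accompanying H3K27me3 domain in these cells anyway, and scoring them would tell me nothing about the quality of the stock.

That leaves me with the normal routine.

1. I will freeze several vials straight after capacitation, so that a contaminated plate does not force me to repeat the resetting.
2. I will feed daily with XAF and split before the cultures become crowded, keeping to one coating and one passaging reagent.
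3. I will log passage numbers and watch for spontaneous differentiation as the stock grows.
4. Before using it, I will check mycoplasma status, karyotype and pluripotency markers, as I would after any long expansion.
5. For each replicate, I will seed all three densities from one cell suspension, so that culture history cannot be mistaken for an effect of density.
6. I will differentiate them side by side and stain for troponin on the same day, multiplying the positive fraction by the total cell count to get each yield.

Nothing here calls for an extra E8 arm. I will book the space for seven weeks and stay with XAF.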